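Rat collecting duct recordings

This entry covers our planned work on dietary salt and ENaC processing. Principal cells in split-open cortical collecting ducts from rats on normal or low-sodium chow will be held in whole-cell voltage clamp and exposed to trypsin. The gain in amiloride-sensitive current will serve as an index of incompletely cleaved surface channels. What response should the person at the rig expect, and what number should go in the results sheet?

The usual approach is to wait for a plateau and divide by baseline, but this fails if the response fades or the baseline moves. Both happen in mouse distal tubules. There, clear responses to 20 µg/ml trypsin usually peak within 3–5 minutes and decline, so waiting underestimates activation. Late connecting tubule and initial collecting duct currents also rise without enzyme, inflating the ratio. In rats, treat these as risks to check, since the mouse timing may not carry over.

1. Put 2 µg/ml soybean trypsin inhibitor in all trypsin-free bath solutions as a precaution against contamination.

2. Wash out and reapply 4 µM amiloride throughout every recording. Calculate the amiloride-sensitive current, ΔI, for each cycle so that you can follow ENaC over time.

3. Before the main series, record a few trypsin-treated and mock-treated cells from each diet for 10–15 minutes at your intended dose. This step matters most, because it shows whether rat cells respond, when they peak, and whether they drift.

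4. Choose one readout for both diets so that they remain comparable. If both show sustained plateaus and flat mock currents, use the plateau-to-baseline ratio. If responses peak and fall, fix an early time, t, near the peak. For mouse tubules at 20 µg/ml, this is +3 minutes.

5. For a timed reading, add trypsin at zero and calculate R = ΔI(t)/ΔI(−1 minute). This adjusts for differences in starting current.

6. If mock currents drift, run mock exchanges on the same schedule and subtract their mean R from each treated R within that diet. This removes drift on the assumption that it adds equally to both.

7. Plot treated and mock time courses together to see whether activation outpaces drift. Enter the readout chosen in step 4, with any correction from step 6, in the results sheet.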